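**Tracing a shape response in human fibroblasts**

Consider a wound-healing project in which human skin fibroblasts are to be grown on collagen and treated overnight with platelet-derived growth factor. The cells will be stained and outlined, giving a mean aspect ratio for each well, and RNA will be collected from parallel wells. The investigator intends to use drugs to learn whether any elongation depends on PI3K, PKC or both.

Assigning one drug to each kinase is economical, but inhibitors of the same kinase can disagree. In mouse IDG-SW3 bone cells given parathyroid hormone, LY294002 blocks elongation and wortmannin does not, although both inhibit PI3K. Guarding against a similar split in fibroblasts costs only a few wells, so build the following steps into the first experiment.

1. Choose two chemically unrelated inhibitors for each kinase. LY294002 and wortmannin will serve for PI3K. For PKC, give a broad inhibitor such as Go6983 a partner that covers the same isoforms, because a narrower one could miss the isoform that matters.

2. List every drug's off-targets at its working concentration, and look for overlap. Two drugs that share an unintended target can agree for the wrong reason.

3. Titrate each drug in its own wells, with vehicle controls both with and without growth factor. One workable scheme takes LY294002 up to 25 µM and wortmannin up to 1 µM. Replenish the wortmannin during the incubation, as it can decay in medium.

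4. Confirm that inhibition lasts. Sample matching wells early and late, measuring phospho-Akt for PI3K and phosphorylation of a PKC substrate for PKC. This step makes the comparison interpretable, since a drug that has stopped working says nothing about whether its kinase is needed.

5. Score shape and gene expression separately. A drug can prevent elongation while leaving the transcriptional response intact.

6. Judge each pair, beginning with the activity measurements. If phosphorylation persists or returns, correct the dosing and repeat. If both drugs suppress the kinase throughout and the cells still elongate, conclude that it is not required. If both suppress it but only one prevents elongation, investigate that drug's other targets. If both suppress it and both prevent elongation, report the kinase as required and take it forward.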